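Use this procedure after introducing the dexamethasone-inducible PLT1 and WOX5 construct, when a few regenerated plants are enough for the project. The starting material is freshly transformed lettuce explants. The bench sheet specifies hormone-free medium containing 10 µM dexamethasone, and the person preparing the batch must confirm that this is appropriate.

1. Check the species. Stable tomato lines stall at the globular stage on this medium, which is why they receive inducer locally from alginate beads. Lettuce regenerates on it, so follow the bench sheet.
2. Plate the explants directly on the dexamethasone medium, because no beads are needed.
3. Start plenty of explants, since freshly transformed lettuce regenerates at low frequency.
4. Include solvent-only plates to reveal any regeneration without induction.
5. Log rooted plants per explant, because early growths do not all become plants.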